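Each small compartment that Anaplasma bacteria form inside a cultured cell marks one infection, until it empties. Release begins at around eighteen hours, so anyone counting untreated cultures the next day finds too few, although the infections certainly happened.

I also read that low antibiotic doses shift the bacterial community in aquarium water, yet it can resemble untreated water shortly after dosing ends. Replacing the water possibly washes the signal away. Both measurements arrive after their evidence has begun to disappear.

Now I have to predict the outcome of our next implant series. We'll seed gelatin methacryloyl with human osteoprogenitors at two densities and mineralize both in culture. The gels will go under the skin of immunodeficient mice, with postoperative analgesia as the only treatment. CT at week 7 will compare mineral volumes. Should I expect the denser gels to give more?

We're also judging an early difference at one distant endpoint, and removal can bring unequal groups down to the same floor. The deposits are my compartments, and leaving osteogenic medium resembles the end of dosing, although I can't assume a common mechanism. I expect little mineral in either group, which we could misread as showing that density never mattered.

That expectation rests on a specific, if thinly supported, fact: with no BMP-2 added, these implants show mineral through weeks 1–3 and resorb it after about week 5. I'll propose a baseline scan and scans at weeks 1, 2 and 3, all with the same threshold and a hydroxyapatite phantom, followed by histology at week 3. If our real interest is lasting bone at week 7, both groups should receive BMP-2 at implantation.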